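Substances that arrive with a sample can suppress its detection.

Enzymes used to detect a sugar polymer from algae may give no signal in concentrated culture medium, although the polymer is there. Other polymers concentrated alongside it possibly inhibit them, and purification restores detection.

Similarly, adding extra DNA extract to a rapid nanopore sequencing preparation can worsen the result. The buffer of certain extracts reportedly inhibits the reaction, so users cap the volume. In both cases, gathering more target gathers more interference.

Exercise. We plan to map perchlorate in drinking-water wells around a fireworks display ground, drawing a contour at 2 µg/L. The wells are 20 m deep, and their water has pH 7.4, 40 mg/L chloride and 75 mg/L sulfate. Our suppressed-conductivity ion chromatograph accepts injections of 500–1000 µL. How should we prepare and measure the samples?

Solution. A faint target invites a large load, which also delivers more of everything else. Here chloride and sulfate correspond to the unwanted polymers and buffer, although they interfere by forming a large peak whose tail distorts perchlorate's. The contour could enclose too few wells.

Against reagent-water standards, large direct injections can read 30–50% low near 1 µg/L. The loss increases with volume and eases as concentration rises, but a precise reading just under 2 µg/L could still belong inside the contour.

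This doesn't appear in every laboratory, so spike similar perchlorate-free water at 2 and 5 µg/L and compare several volumes, seeking 85–115% recovery. If no sufficiently sensitive volume passes, use barium/silver/hydrogen-form cartridges. Rinse with 15 mL of water, load at no more than 2 mL/min and discard the first 6 mL. Add calcium chloride if calcium is low or unknown, and carry blanks and low spikes through the treatment.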